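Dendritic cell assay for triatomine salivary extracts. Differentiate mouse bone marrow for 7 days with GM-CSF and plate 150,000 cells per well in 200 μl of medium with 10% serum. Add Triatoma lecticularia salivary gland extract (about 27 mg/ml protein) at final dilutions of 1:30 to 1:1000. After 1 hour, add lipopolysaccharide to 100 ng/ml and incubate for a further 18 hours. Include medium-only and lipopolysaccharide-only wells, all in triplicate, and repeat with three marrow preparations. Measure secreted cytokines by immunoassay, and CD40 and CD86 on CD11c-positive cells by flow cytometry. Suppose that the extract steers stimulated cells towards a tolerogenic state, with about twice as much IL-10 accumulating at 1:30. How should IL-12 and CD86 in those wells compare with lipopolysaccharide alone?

At 1:30 I would be adding about 0.9 mg/ml of gland protein, a substantial dose, so I wonder whether cell death could mimic suppression. Triatomine saliva can contain lytic proteins, but halving IL-12 through killing alone would require losing roughly half the producing cells early. The survivors would then have to make about four times as much IL-10 each. Leakage cannot readily explain that, because IL-10 is made on demand with little stored. Dying cells can encourage IL-10 in their neighbours, but extensive killing is a strained explanation for a doubled total. A viability dye in the flow panel would confirm this and keep dead cells out of the CD86 measurement.

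Could salivary proteases destroy the cytokines instead? With 10% serum supplying inhibitors and competing protein, and IL-10 accumulating well, I doubt that matters much. Meanwhile, IL-10 itself restrains IL-12 production and costimulatory molecule expression, and the extract is present before stimulation begins.

I therefore expect both IL-12 and CD86 to be lower at 1:30 than with lipopolysaccharide alone. IL-12 should show the clearer fall, while CD86 on CD11c-positive cells should fall more modestly, probably staying above the medium-only level. Both effects should fade towards 1:1000.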